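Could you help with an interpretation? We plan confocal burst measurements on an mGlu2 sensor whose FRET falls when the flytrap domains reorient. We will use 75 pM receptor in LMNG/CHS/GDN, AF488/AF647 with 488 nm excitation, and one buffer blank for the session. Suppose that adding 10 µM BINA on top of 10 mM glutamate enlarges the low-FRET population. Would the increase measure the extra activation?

Your treated sample contains a plentiful compound that your blank lacks. Whatever light such a compound contributes survives the correction and is assigned to the target. Tumour imagers meet this when unwashed probe, supposedly dark until an enzyme acts, glows enough to be mistaken for enzyme activity.

BINA could be your unwashed probe. Extra donor-channel photons lower apparent FRET, which is just what activation does to your sensor. You could therefore overstate a real effect, while also losing dim bursts, so the increase would not be a trustworthy measure.

At 488 nm BINA raises the background, probably because it fluoresces, and the 10 µM suited to green-excited donors is too much. Use 1 µM, which preserves distinguishable bursts and fully reorients mGlu2 in saturating glutamate. Give each ligand condition its own protein-free blank and correct both channels. Lower the dose first, since no subtraction retrieves bursts lost in noise.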